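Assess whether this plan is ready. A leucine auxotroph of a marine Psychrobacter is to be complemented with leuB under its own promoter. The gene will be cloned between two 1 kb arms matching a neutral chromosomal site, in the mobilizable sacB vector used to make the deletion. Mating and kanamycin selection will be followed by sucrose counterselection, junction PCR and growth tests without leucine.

Model answer. A plasmid built in E. coli is entering a distant host, which matters whenever inheritance requires that host to copy it independently. Even broad-host-range pBBR1MCS-2 can fail in Psychrobacter, probably for that reason. Results are mixed across laboratories, so plasmid-based complementation should start with a native-replicon shuttle, checked empty in the recipient.

Here, however, the homology arms put leuB into the chromosome, where it is copied with everything else. The vector never needs to replicate, so a native replicon has nothing to contribute.

The plan is ready. Select integrants, counterselect on sucrose, identify insertions by PCR, and compare their growth with that of the mutant and wild type.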